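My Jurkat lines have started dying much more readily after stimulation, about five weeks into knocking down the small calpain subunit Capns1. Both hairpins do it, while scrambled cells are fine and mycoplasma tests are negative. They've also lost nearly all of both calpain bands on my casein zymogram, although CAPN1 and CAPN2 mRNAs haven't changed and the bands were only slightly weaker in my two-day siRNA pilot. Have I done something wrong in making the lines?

No, this is what a good Capns1 knockdown should look like. Calpain-1 and calpain-2 both need the small subunit for stability and activity, so both disappear while their mRNAs stay unchanged. They're long-lived proteins, which explains why two days of siRNA barely touched them.

The extra death is probably real too, since both hairpins cause it and scrambled doesn't. Blot for CAPNS1, CAPN1 and CAPN2, then confirm with hairpin-resistant CAPNS1, allowing several days for the zymogram bands to recover before stimulating. Compare annexin V staining with and without stimulation.

Describe the phenotype as loss of both calpains, and knock each down separately if you need to know which matters. Freeze stocks now and use early passages, as continued culture may favour cells with weaker knockdown.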